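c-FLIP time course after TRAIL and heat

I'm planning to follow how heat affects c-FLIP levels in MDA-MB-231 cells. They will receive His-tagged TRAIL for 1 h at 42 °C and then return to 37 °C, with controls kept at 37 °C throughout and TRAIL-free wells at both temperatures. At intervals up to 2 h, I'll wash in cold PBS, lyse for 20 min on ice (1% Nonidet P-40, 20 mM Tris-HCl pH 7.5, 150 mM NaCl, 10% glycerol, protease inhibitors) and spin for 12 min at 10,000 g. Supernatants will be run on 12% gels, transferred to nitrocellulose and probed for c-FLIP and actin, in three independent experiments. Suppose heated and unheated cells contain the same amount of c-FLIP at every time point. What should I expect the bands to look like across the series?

Nonidet P-40 releases soluble proteins and dissolves many membranes, but it leaves most protein aggregates intact, and a 10,000 g spin removes the larger ones along with nuclei and debris. Your blot therefore measures soluble c-FLIP, which matches total c-FLIP only if extraction is equally efficient in every sample.

Could heating change that efficiency? An hour at 42 °C is enough to unfold and aggregate susceptible proteins, and c-FLIP, with its self-associating death effector domains, is a strong candidate. Any such loss would affect only the heated samples, so it would not cancel in the comparison.

I would expect weaker c-FLIP bands after heating, even though the cells contain the same amount. The drop should appear by the end of the heat treatment, with or without TRAIL, and may persist or partly reverse at 37 °C as chaperones resolubilise protein. Its size and recovery time need measuring. Unheated, TRAIL-free bands should stay steady, while TRAIL may convert some long-form c-FLIP to its roughly 43 kDa fragment. Actin will probably look even throughout, making the loss easy to mistake for degradation.

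Keep the pellets, dissolve them in SDS or urea buffer with sonication, and run cell-equivalent amounts beside the supernatants. Also lyse parallel wells directly in hot SDS buffer. Constant total c-FLIP, with a fall in the supernatant and a rise in the pellet, would show that the protein has become insoluble.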